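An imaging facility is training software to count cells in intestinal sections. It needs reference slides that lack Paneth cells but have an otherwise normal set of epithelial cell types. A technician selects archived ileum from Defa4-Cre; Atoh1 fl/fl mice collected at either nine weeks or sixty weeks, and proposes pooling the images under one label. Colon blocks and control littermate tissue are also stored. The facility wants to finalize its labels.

Question 1: Does a shared genotype justify a shared label?

It does not. This constitutive cross can lose its cell type specificity with age while keeping its regional specificity. Expect mainly Paneth loss at nine weeks, but depleted Paneth, goblet and enteroendocrine cells at sixty weeks, since all three require Atoh1. Pooling could teach the software that ileum without goblet cells is otherwise normal.

Question 2: How should the blocks be checked?

Stain both age groups for lysozyme, MUC2, chromogranin A and DCLK1. Count cells manually per crypt-villus unit against age-matched controls. The colon should keep its secretory cells, making it a positive control for every stain except lysozyme. Evaluate ileal tuft cells separately, because they can arise without Atoh1.

Question 3: Could an age cutoff replace those counts?

No, because the onset is unknown and the evidence is slight, qualitative and drawn from mice with excess TNF. Label each block by the cells actually missing, and use only young tissue with confirmed Paneth-restricted loss for this reference set.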